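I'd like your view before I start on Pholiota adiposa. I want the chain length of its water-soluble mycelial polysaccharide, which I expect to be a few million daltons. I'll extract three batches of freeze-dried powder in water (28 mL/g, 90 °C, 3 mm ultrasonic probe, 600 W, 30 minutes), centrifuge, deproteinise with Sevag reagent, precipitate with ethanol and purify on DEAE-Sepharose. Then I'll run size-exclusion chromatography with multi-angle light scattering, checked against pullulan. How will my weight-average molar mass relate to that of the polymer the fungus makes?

Let's start with what ultrasonic extraction assumes. It suits small molecules, which survive the flow around collapsing bubbles, and it suits polysaccharides when yield is the goal. We need the chains intact, but a polymer of a few million daltons has a backbone micrometres long. Cavitation stretches such chains and snaps them near the middle, longest first, towards a limit of roughly tens to hundreds of kilodaltons.

Is our dose gentle enough to escape that? At 90 °C, vapour cushions bubble collapse, and the delivered power will be below the nominal 600 W. Still, thirty minutes with a probe is substantial, and just one central break per chain halves the mass. Weight averages are especially sensitive to losing the longest chains.

Our checks would miss this. Pullulan never meets the probe, and three batches can break reproducibly. Aggregation could push the reading upwards, but we can't count on it cancelling scission.

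We should therefore expect a correct measurement of fragments, with a molar mass below the native value, plausibly by severalfold. Let's extract without ultrasound, using warm water and gentle stirring, then sonicate portions of that extract for 0, 5, 15 and 30 minutes. The unsonicated portion, with good column recovery, is our best estimate for the native extractable polymer.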